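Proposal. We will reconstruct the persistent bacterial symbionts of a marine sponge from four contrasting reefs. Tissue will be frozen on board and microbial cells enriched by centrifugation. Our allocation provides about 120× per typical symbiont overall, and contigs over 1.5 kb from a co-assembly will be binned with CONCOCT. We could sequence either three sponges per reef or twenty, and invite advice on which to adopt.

Review. Both options spend the same effort, and differ in how finely they subdivide it. Subdivision reveals more variation, but eventually leaves each reading so close to nothing that a model of continuous values describes it badly. Beyond that point, more readings can mean worse classification.

Twelve sponges would have 10× apiece, whereas eighty would have 1.5×. In the larger design, the log profiles of short contigs and minor symbionts would owe much to stray reads and CONCOCT's pseudocounts. Contigs could be lost from their proper bins, which is awkward in symbionts, where missing genes are readily interpreted as genome reduction. Eighty animals would catch more occasional residents, but your aim is the persistent ones.

I favour three per reef, because at equal total depth a coverage-based binner can lose accuracy as samples multiply. State that each sponge will retain its own coverage profile after co-assembly. Twelve is not a proven optimum, and the effect has not appeared consistently across laboratories, so treat its relevance to sponges as something to verify. Add a preliminary simulation of a similar community, distributing 120× over 5, 10, 20, 40 and 80 samples. Compare precision, recall and adjusted Rand index, and adopt the twelve-sponge design unless the shallower splits hold up.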